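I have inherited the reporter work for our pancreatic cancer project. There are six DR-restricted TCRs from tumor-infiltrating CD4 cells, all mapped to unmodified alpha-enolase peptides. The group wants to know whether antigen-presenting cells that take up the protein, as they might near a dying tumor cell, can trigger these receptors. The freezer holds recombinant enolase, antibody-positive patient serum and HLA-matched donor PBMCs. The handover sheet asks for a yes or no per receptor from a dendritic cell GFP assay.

My first thought was to divide fed by unfed. But enolase is a glycolytic enzyme, and dendritic cells have plenty. If they display their own supply, a good receptor could light up either way, and I would wrongly write "no."

Two additions matter most. I need DR blockade and its isotype, 10 µg/mL each, on unfed presenters as well as fed ones. I also need monocytes and whole PBMCs from the same donor. They should be less sensitive, but may be quiet enough to show what feeding adds.

For delivery, I will purify IgG from the highest-titer serum and let it bind enolase for an hour. Final concentrations will start at 20 µg/mL IgG and 2 µg/mL protein, titrated together. Dendritic cells get loaded during their overnight LPS maturation. Then 50,000 reporters spend a night with 50,000 dendritic cells or monocytes, or with 300,000 PBMCs.

Alongside complexes and unfed cells, I want free enolase, patient IgG only, enolase with healthy IgG, mapped peptide, reporters by themselves and an unrelated TCR. That TCR and the spread among replicates will set my cutoffs.

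Each receptor-presenter pair gets two subtractions in percent GFP-positive cells: fed minus unfed, and unfed isotype minus unfed blocked. A blockable gain from feeding earns a yes. A bright unfed well that dims with blockade keeps the receptor in play, and I will take its answer from the quieter presenters. Brightness with no presenters suggests tonic signaling. I will blame poor processing for a peptide-only response only if baselines are low and the complexes work for another reporter.

I cannot predict whether any of these six will fire unfed, since there is little evidence on frequency. Blockade would also suppress alloreactivity or recognition of some other peptide. Before telling the group that the cells present their own enolase, I will knock it down in them and try additional donors who share only the restricting allele.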